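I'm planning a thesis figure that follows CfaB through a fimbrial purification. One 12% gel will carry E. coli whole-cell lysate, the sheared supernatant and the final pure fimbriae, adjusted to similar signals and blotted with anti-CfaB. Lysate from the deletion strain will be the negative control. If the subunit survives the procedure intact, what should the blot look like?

Across those lanes you are holding the target constant while stripping away everything around it. If the surrounding material affects the measurement, removing it will look like a change in the target itself.

That is what happens to CfaB, which runs more slowly in whole-cell lysate than after purification. All the bands should be near 15 kDa, but expect the final product to sit somewhat below the starting band. I can't predict the supernatant's position, because the component responsible is unknown. An examiner could easily read the downward step as proteolytic trimming, and you might abandon a sound procedure.

Build the answer into your first gel by returning some final product to a lysate background. Mix it with deletion lysate before adding sample buffer, matching the starting sample's growth conditions, cell equivalents and approximate signal. Run that mixture between pure product and starting lysate, with unspiked deletion lysate alongside. Intact CfaB should move up to about the starting position, and that is the alignment to show. If doubt remains, add product to the starting lysate itself: a single heavier band supports a lysate effect, while a lasting doublet points to a real change.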